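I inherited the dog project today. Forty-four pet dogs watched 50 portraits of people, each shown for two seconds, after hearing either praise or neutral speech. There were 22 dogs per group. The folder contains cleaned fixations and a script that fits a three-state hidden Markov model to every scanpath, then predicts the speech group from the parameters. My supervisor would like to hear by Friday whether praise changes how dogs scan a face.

Two seconds gives each model only a few fixations, and the fitting begins from random values. Another seed could give me different parameters and a different verdict, even averaged over all the portraits. Would permuting labels warn me? No, because every permutation reuses the same fits.

So I'll write down ten seeds now and run everything ten times, with three consistently ordered states throughout. For each portrait I'll cross-validate on the first principal component, estimating the common scaling, component and classifier inside the training folds. Each seed gets 2,000 shuffles of group labels among whole dogs, with cross-validation repeated. If those average well above 50%, I need to hunt for leakage before interpreting anything.

Friday's table will show all ten seeds, each with its mean, median, empirical chance level and p-value. If only some are significant, I'll describe the finding as fragile. I don't know how large the variation is in dogs, and this table is how I'll find out. I'll also compare fixation counts and durations, which might respond to praise even if the classifier fails.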